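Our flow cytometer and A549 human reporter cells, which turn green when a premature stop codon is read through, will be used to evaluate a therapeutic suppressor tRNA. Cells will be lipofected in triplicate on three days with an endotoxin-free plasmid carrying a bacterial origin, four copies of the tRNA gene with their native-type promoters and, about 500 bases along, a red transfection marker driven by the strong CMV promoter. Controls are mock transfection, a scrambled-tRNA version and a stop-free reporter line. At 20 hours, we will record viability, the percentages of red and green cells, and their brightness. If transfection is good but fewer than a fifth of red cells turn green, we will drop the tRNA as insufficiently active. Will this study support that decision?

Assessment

A red cell has received plasmid and expressed a CMV-driven gene through RNA polymerase II. The tRNA genes depend on polymerase III, so red fluorescence does not establish that the suppressor was made. The rejection rule treats these as equivalent.

Toxicity and a faulty detection channel are lesser concerns. Endotoxin-free DNA, viability measurements and the scrambled construct cover the former, while the stop-free line shows that green cells can be detected. Replication across three days handles random variation, although it would faithfully repeat any bias built into the plasmid.

The layout could create such a bias. A very strong enhancer and promoter sit only about 500 bases from the tRNA genes. Heavy polymerase II activity can alter local supercoiling and protein occupancy, and transcription running backward from the promoter or around the circle can disturb the factors that tRNA genes need. All four copies share that neighborhood. Cells could therefore be bright red while making little suppressor, and none of the controls would distinguish this from a poor tRNA. Interference is plausible, though its size cannot be predicted from spacing alone.

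The early reading pushes in the same direction. Red protein starts accumulating soon after plasmid reaches the nucleus. Green requires the tRNA to be transcribed, processed, exported and charged, and then to compete with termination until enough reporter has accumulated and matured. At 20 hours, many cells with useful readthrough could still lie below the green gate. The stop-free line, already at steady state, cannot reveal that lag.

A strong green response would be informative, but it is fairly certain that a weak one would not justify dropping the tRNA. Move the red marker to a separate plasmid, cotransfected as a small fraction of the DNA, and base the decision on that arrangement. Add a 48-hour reading, and apply the one-fifth cutoff only if a known active suppressor of the same stop codon clears it under identical conditions.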